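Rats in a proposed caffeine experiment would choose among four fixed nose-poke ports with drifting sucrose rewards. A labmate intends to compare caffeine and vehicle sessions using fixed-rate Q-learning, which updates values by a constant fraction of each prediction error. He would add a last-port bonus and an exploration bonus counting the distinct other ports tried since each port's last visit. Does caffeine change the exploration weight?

One fit cannot show whether his answer depends on the repetition term. For tyrosine in healthy humans choosing among four drifting options, replacing a last-choice bonus with a decaying trace improves fit and turns a near-zero exploration effect into a borderline decrease. If rat estimates are also sensitive, his could move either way.

He should first compare exploration bonuses, because the count can fit very poorly with fixed-rate Q-learning in the human task. Next, he should refit with only the repetition term changed to a weighted trace, H ← H + α(chosen − H). H starts each session at zero, chosen is 1 or 0, and α is estimated between 0 and 1. He should then compare leave-one-out fit, α and the exploration shift.

"How much can I trust that in rats, and what if it doesn't work?" he asks.

Trust it as far as your own checks support it. If the estimates diverge, simulate shifts in exploration, repetition strength and α, individually and together, and fit both models. Choose the trace if it distinguishes those shifts and predicts the rats better. If either test fails, report both estimates as model-dependent.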